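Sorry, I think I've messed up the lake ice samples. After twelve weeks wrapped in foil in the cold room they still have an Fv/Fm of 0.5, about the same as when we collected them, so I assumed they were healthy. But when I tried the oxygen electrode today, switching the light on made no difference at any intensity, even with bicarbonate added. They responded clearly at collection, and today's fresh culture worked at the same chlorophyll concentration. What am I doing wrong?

Probably nothing. Your fresh culture shows that the electrode works, so this looks like a real effect of storage. Fv/Fm shows only the potential efficiency of photosystem II, and algae can preserve that through months of darkness while losing the sustained electron transport needed for oxygen production.

To check, run a rapid light curve, with a filtered blank and your fresh culture as controls. Call the samples photosynthetically active only if transport is measurable. Until then, report only that variable fluorescence persists.

Put a subsample in dim light, about 10–20 µmol photons per square metre per second, at 2–4 °C, and repeat both tests after one, three and seven days. Keep the electrode chamber equally cold, since warming can disable ice algae. Returning transport and oxygen production would point to dormancy.

If nothing returns, most cells may be dead, with a few survivors possibly supplying the Fv/Fm, so try SYTOX Green staining and several weeks of regrowth in fresh medium. Keep the rest wrapped, as you may have an interesting result.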